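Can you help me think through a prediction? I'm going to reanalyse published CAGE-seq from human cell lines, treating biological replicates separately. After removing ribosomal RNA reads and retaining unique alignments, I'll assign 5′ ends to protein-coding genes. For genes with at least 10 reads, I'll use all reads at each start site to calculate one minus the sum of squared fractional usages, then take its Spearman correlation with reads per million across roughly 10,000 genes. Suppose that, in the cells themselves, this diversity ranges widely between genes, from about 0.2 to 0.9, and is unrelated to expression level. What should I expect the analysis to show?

Your measure is the Gini-Simpson index, and the thing to check is whether genes with more reads will look more diverse just because they are better sampled. With n independent reads, the expected estimate is the true diversity multiplied by (1 − 1/n). It is therefore 10% low at 10 reads, 2% low at 50 and 1% low at 100. The bias fades quickly because the index depends mainly on common start sites, and missing rare ones costs little.

For a gene with a true diversity of 0.55, the shortfall is about 0.055 at your cutoff and about 0.005 at 100 reads. At ordinary CAGE depths, most retained genes will be well above the cutoff and will shift by around 0.01 or less. Against real differences spanning 0.2 to 0.9, that changes the rankings very little. As a rough estimate, it would add a few hundredths to the correlation, approaching 0.1 only in a shallow library with many genes near 10 reads.

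With 10,000 genes, the standard error of the correlation is about 0.01, so even that trace could give a small P value. Judge it by its size, or multiply each estimate by n/(n − 1) to remove the bias in the mean.

Expect a broad, essentially flat scatter in each replicate, with a Spearman correlation close to zero and slightly positive, roughly 0.02 to 0.05.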